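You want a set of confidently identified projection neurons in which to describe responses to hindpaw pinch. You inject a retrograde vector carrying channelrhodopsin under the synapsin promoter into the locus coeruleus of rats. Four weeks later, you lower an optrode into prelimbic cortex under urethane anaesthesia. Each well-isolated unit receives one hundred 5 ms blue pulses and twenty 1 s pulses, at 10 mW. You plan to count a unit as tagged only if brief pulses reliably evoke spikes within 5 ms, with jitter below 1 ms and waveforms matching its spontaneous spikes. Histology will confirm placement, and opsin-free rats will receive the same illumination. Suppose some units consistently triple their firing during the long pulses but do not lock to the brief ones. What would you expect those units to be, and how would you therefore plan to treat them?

A second of light leaves time for several things to raise a neuron's firing. At 10 mW it can warm nearby tissue slightly, and stray light can reach the eyes. I doubt that either would consistently triple firing under anaesthesia, and the opsin-free rats will show whether illumination alone can do it. Electrical artefacts cluster at light onset and offset, so they are a poor explanation for sustained, well-isolated spikes.

That leaves two routes through the opsin. Labelled projection neurons have local collaterals, so driving them for a second can excite neighbours that send no axon to the locus coeruleus. Those neighbours would fire more without keeping precise time. But retrograde labelling also gives uneven expression, and blue light fades steeply in tissue. A true projection neuron with a small photocurrent might fail to reach threshold in 5 ms, especially under urethane, yet fire much faster when that current persists and adds to its ongoing input.

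Can these recordings separate the two? Both predict late, variable spikes, and both can be consistent over twenty trials. Matching waveforms would show that the same cell is firing without showing what drove it. Both effects would vanish in opsin-free rats, and histology of the track will not identify the recorded cell. I therefore expect a mixture of synaptically recruited neighbours and weakly driven projection neurons, and I have little basis for estimating the proportions.

Counting them as tagged could attribute the neighbours' pinch responses to the pathway. Calling them non-projecting could put real projection neurons into a comparison group and blur any difference. Leaving them out costs me numbers and favours well-lit, strongly expressing or excitable cells, but I can accept that cost because my aim is a set whose identity I trust.

I would keep the criteria unchanged and report these units separately as light-modulated cells of unknown projection. The description of pinch responses will rest on the tightly locked units, with the acknowledgement that they probably represent only part of the pathway.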